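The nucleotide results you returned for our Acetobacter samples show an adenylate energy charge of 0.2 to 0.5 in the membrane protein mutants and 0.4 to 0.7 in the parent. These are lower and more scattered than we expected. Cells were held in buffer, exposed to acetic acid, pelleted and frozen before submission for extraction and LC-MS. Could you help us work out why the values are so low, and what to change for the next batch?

My best bet is that the cells ran short of oxygen during pelleting. Acetobacter depends on respiration and turns over its ATP within seconds, so a few minutes in a pellet could explain both the low values and the scatter.

Next time, keep suspensions well aerated and pipette them straight into four volumes of 1:1 acetonitrile and methanol containing 0.1 M formic acid at minus 20 °C. Extract cold for 15 minutes, neutralise with ammonium bicarbonate, spin, and store the supernatant at minus 80 °C. Include a cell-free filtrate to correct for external nucleotides, and keep buffer salts low for LC-MS.

Some depletion may also be real, since starved cells have little fuel for resisting acetic acid. Keep the buffer hold short and constant, and include an ethanol-fed control. Less likely is ATP breakdown during thawing or extraction, which labelled ATP added with the solvent would reveal.

Before the full batch, compare direct quenching with pelleting in three parent cultures, sampled during growth, after the hold and after acid. Growing cells should give roughly 0.8 or above. Low values only in pellets implicate handling, while a fall in directly quenched samples identifies the stressful step. If extracts are too dilute, filter rapidly and plunge the filter into solvent. Hold off interpreting the mutant difference until then, as it could reflect sensitivity to harvesting.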